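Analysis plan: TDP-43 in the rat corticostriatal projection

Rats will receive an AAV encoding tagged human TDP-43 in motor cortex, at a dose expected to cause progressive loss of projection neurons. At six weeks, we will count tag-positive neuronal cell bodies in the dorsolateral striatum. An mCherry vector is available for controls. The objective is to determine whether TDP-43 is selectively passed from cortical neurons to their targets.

**Origin of the signal.** A target neuron can contain a vector-encoded protein because it took up the protein or because it received vector and made its own. In the mouse lateral perforant pathway, degeneration caused by AAV2/9 P301L tau brings a harmless co-injected reporter into target neurons, while reporter alone stays confined even at a higher dose. Escape of vector from dying terminals is suspected, although protein leakage could also explain it. The effect is established in that pathway, and we will not presume ours exempt. An mCherry-only control would test intact axons and could not settle our question.

**Groups.** The primary comparison will be mCherry plus TDP-43 vector against mCherry plus a harmless vector. Reporter dose, total particles, capsid, promoter and survival time will match.

**Measurements.** Blinded observers will count striatal neurons containing mCherry, the tag, or both. They will also measure cortical neuron survival and striatal terminal loss in every rat. The animal is the unit of analysis.

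**Interpretation.**

1. Striatal mCherry mainly in rats with degeneration will indicate a nonspecific route, without identifying its mechanism.
2. Similar mCherry labeling in both groups will suggest injection spillover or transfer from intact axons.
3. TDP-43 without mCherry will go forward to RNA testing with no claim yet made, because the reporter might be shorter-lived or less detectable.

**Mechanism.** Before naming a route or changing models, we will test labeled striatal neurons for transgene RNA by in situ hybridization. Transcripts will point to vector transfer and support moving to a vector-free model, with a bystander protein control if that model degenerates. Absent transcripts will favor uptake, specific or otherwise, only if weakly transduced neurons test positive.

**Reporting.** Under either of the first two outcomes, we will report that striatal neurons contain TDP-43 and will not count them as selective propagation.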